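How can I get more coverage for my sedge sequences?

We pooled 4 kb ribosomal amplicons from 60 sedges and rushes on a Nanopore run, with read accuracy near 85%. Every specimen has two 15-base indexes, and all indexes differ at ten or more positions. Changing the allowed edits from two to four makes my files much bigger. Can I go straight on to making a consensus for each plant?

Those files come from an approximate search for short indexes in very noisy reads. At four edits, the search can accept neighbouring sequence or another plant's damaged index, particularly as indels shrink the apparent spacing. Your bigger files may therefore be mixtures, which a consensus cannot be trusted to clean up. A handful of errors per amplicon can become many dozens.

Go back to two edits, insist on both indexes, and give primers their own tolerance. After filtering on length and quality, you need at least 30 reads per plant and should plan for 100 or more. Try three edits for plants under 30, then resequence those that remain short. Search each file against a local reference library for foreign taxa before assembling and polishing.

The exact breaking point is not well established across pipelines. Find yours by watching when the share of wrong taxa jumps as you loosen matching. Check depth by building consensuses from repeated subsamples and comparing them with independent references. If error is still falling, sequence more.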